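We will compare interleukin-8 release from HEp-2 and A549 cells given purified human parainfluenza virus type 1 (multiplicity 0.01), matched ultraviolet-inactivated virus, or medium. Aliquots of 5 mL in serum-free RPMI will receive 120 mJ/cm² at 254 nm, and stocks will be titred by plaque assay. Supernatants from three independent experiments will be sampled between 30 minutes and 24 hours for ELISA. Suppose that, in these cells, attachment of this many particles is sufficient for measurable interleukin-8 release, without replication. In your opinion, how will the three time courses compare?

A virion in the irradiated aliquot absorbs 254 nm light in both its RNA and its proteins. Its genome of about 15,600 bases is a large target in which a single lesion can block copying, so 120 mJ/cm² should remove essentially all infectivity in a shallow layer. RPMI absorbs some of the light, but the plaque assay on the treated stock would reveal inadequate inactivation.

The same exposure could damage the haemagglutinin-neuraminidase, so that a weak response reflected failed attachment. Each protein molecule, however, is a much smaller target, and few absorbed photons destroy its function. A rough estimate is that a few percent to a few tens of percent would be affected at this dose. Since each virion carries many copies and binds through several at once, most would have to be lost to prevent attachment. The irradiated particle should therefore reach the cells still able to bind sialic acid.

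During the first hour, a cell meets much the same surface from either preparation. Under the stated assumption, that contact triggers signalling within minutes, but transcription and secretion take longer, so little extra interleukin-8 will be present at 30 minutes. Over the following hours, only live virus makes new RNA that can stimulate cytoplasmic sensors. This initially involves about 1% of cells, and spread should be limited because this virus generally needs added trypsin to activate its progeny.

Live and inactivated virus should thus give similar early curves, rising above medium within roughly two to six hours and remaining above it at 24 hours, while medium shows only slow basal accumulation. Live virus may pull ahead late as replication adds a second stimulus, but the inactivated curve should not stay at baseline. This ordering should hold in both HEp-2 and A549 cells, although their absolute concentrations may differ.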